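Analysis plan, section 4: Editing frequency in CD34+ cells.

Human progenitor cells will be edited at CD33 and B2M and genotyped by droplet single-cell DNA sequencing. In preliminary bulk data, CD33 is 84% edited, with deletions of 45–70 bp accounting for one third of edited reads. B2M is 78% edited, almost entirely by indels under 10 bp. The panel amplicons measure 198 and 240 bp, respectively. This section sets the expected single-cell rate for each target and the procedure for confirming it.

The customary benchmark is the bulk rate, provided that the primers flank the edits. That benchmark can be much too high, because short droplet amplicons may under-report deletions exceeding about 40 bp despite intact primer sites. At CD33, such alleles give products of 128–153 bp, below the approximately 170 bp at which recovery becomes doubtful.

Until that amplicon is validated, its expected reported rate will be E × (1 − L), where E is the bulk edited fraction and L is the share of edited reads with long deletions. Cell numbers will therefore be based on 0.84 × 2/3 = 56%. B2M will retain its 78% benchmark.

A pilot will apply both assays to one population and compare allele-level rates and indel-length distributions by target. A shortfall restricted to long deletions will be treated as probable assay bias, prompting review of junction reads, per-cell depth, and uncalled cells. CD33 zygosity will then be reported as provisional.

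These thresholds rest on sparse evidence. The discount will be withdrawn if the pilot recovers the deletions, and it will not be used to correct final results.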